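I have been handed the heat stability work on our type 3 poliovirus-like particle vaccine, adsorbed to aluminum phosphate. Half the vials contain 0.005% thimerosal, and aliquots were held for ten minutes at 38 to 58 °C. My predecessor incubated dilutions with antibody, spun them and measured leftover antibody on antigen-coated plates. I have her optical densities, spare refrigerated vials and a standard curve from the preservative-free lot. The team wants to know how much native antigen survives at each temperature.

These optical densities (ODs) reflect everything soluble in the vial, because spinning removes the aluminum but sends thimerosal on to the plate. There it can lower the maximum signal and change the slope, possibly by damaging the coating antigen or antibody. Low OD reads as more antigen, so her standard could make the preserved vials look better than they are. The size of that bias is unknown, and dividing by an unheated result need not cancel it when shapes differ.

I therefore need two references, one unheated 4 °C vial of each formulation. I will rerun the heated aliquots beside them, diluted identically, and first overlay the unconstrained reference curves to see whether they differ.

For each reference I will fit OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), with x as nominal antigen concentration. Its plateaus and slope stay fixed for heated samples of that formulation only. Percent remaining is 100 × reference EC50/sample EC50.

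I must confirm that the heated samples fit those shapes. Both formulations belong in one run, since half-loss temperatures can drift a few degrees between days.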